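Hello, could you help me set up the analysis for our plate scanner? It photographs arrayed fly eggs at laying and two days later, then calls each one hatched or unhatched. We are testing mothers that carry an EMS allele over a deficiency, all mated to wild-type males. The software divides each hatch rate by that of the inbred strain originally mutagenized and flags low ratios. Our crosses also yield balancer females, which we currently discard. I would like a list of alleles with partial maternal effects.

Keep those balancer females, and turn off the normalization. An inbred reference may hatch only about half its eggs, so a defective mutant could score near one. The scanner cannot tell different failures apart. Evidence on how often this happens is sparse, so check your strain directly.

1. Include both the progenitor and balancer sisters in each run, with 300 to 400 eggs per genotype held for 48 hours at 25°C. Sisters alone could overstate effects by masking recessive background defects.

2. Compare the raw control rates. If they diverge substantially, fix short collections about 50 and 90 minutes after laying, at least 150 eggs per cross, and assign mitotic cycles using DAPI.

3. Regress cycle on genotype and collection time with an ordinal logistic model, Holm-correcting the three pairwise tests.

4. Identify the progenitor's stall, possibly cycle 1, and rerun without that class in any genotype. Report both outputs and the shares excluded.

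5. List alleles that differ from both controls once the controls agree. Confirm with a second allele or rescue, because deficiencies uncover neighboring genes. Alleles acting at the progenitor's stall need outcrossing or rescue.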